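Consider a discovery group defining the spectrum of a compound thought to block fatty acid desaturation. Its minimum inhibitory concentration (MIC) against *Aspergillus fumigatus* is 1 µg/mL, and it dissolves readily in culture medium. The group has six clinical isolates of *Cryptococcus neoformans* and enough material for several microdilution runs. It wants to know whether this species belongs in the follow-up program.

The usual approach is to run CLSI microdilution in air and drop the species if it grows, but this can discard an active compound. Air holds about 0.04% CO2 and host tissue about 5%. The higher level alters cryptococcal membranes and can reveal inhibition that is absent in air. Replicates and quality controls give no warning, because they all share the same atmosphere. **Test in air and in 5% CO2 side by side.**

1. Prepare two plates with twofold dilutions from 0.125 to 64 µg/mL in RPMI 1640 containing 165 mM MOPS, pH 7. Leave out serum and Tween 80, which are sources of fatty acids. Include drug-free wells and a fluconazole series as a comparator.
2. Use one suspension per isolate to bring both plates to 1,000 cells/mL in 200 µL per well. Cover them with gas-permeable membranes.
3. Incubate one plate in each atmosphere for 72 hours at 35°C. Check the CO2 incubator, since many are set to 37°C.
4. Verify the pH and the growth of the controls, because CO2 itself slows some isolates. Read complete visual inhibition against each plate's own controls.
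5. Calculate each isolate's shift as air MIC ÷ CO2 MIC. If growth in air persists at 64 µg/mL, the shift exceeds 64 ÷ CO2 MIC. Trust shifts that reach fourfold and recur on repetition.
6. Cross the compound with oleic acid in a checkerboard under CO2. Rescue supports the proposed pathway, but neither identifies the target nor disqualifies the compound.

Report both MICs with their conditions. Retain the species if the CO2 value approaches the *Aspergillus* value of 1 µg/mL, and lower its priority if neither atmosphere shows activity.

This practice rests on one such inhibitor and on the triazoles. Membrane remodeling is an unproven explanation, and benefit in cryptococcal infection remains untested for that inhibitor. Clinical reports must still use standard conditions.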